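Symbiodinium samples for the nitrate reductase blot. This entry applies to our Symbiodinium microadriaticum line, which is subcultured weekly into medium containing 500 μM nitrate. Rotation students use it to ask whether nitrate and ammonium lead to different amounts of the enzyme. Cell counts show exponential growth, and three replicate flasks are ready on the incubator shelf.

1. Withhold nitrogen for four days, then collect a baseline. Cells taken directly from routine flasks may give no band despite assimilating nitrate, even on a sound blot.
2. Split each culture into 500 μM nitrate, 500 μM ammonium and nitrogen-free medium. Nitrate after starvation drives the enzyme's accumulation.
3. Use about 150 μmol photons per square metre per second, because darkness blunts the response.
4. Sample three and six hours later, adjusting after a pilot because strains may differ.
5. Extract at once, since the band fades after nitrate removal.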